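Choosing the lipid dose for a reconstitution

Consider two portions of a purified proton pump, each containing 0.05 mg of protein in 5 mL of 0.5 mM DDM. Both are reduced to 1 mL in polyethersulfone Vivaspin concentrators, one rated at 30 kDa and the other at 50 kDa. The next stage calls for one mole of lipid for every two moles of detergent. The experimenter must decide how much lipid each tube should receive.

Most people would note that DDM micelles, at about 70 kDa, exceed both cutoffs, assign each tube 2.5 µmol of free detergent, and add equal lipid. That size comparison does not predict retention. Dilute DDM goes through the 50 kDa device almost unhindered, while the 30 kDa device retains part of it.

Instead, calculate free detergent as initial × [1 + cf × (n − 1)], where n is the fold concentration and cf is an empirical retention factor. Reasonable starting values here are zero at 50 kDa and 0.6 at 30 kDa, giving 0.5 and 1.7 µmol in the respective 1 mL samples. Bound DDM, usually below two grams per gram of protein, contributes up to 0.2 µmol more. Taking 0.1 µmol and halving the totals gives lipid doses of about 0.3 and 0.9 µmol. The size argument would have given both tubes 1.3 µmol.

These factors have limited support and can shift with membrane material or starting concentration. Confirm them with an identical buffer-only spin, checking that retentate and filtrate account for the feed, and calculate cf = (final − initial) / [(n − 1) × initial].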